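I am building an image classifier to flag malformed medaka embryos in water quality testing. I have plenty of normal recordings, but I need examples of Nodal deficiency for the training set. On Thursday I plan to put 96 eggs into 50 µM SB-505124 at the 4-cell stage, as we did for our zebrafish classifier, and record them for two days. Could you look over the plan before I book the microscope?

Move the addition to the blastula stage, because medaka given this drug earlier disintegrate, and your zebrafish timing would yield pictures of debris. Hold the eggs in plain medium at 28 °C for roughly 6–8 hours after fertilization, confirm stages 10–11 by eye, and add only 7.5 µM before gastrulation starts. With continuous exposure, you should get whole embryos showing somite loss, severe nervous system defects and often cyclopia. The supporting evidence is narrow, so check survival and defects against solvent controls in one clutch before recording the full set.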